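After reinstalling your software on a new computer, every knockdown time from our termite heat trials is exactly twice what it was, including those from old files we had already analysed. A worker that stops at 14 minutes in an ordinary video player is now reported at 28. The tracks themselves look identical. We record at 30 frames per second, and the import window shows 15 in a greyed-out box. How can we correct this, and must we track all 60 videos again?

You shouldn't need to track them again. The new installation is almost certainly converting frames to time at 15 frames per second instead of 30. Your 14-minute worker stops at frame 25,200, which gives exactly 28 minutes when divided by 15. The tracked positions are unaffected.

Back up the project, then look for a frame rate default or override in the preferences or project settings, comparing with the old computer if you can. I can't tell from the greyed-out box whether 15 is a locked default or is being read from the video. Check one file with MediaInfo or ffprobe. If it reports 30, the installation's settings or video decoder are responsible, so restore the old configuration or software version. Once the import window shows 30, recalculate from the saved tracks and confirm that the worker reads 14 minutes before doing the rest.

If the value won't change, export the results and halve the times, or divide frame numbers by 30. Do this before subtracting any start delay, and leave results exported from the old installation alone.

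Speeds will also have been halved, and a 60-second immobility rule would cover only 30 real seconds, so recalculate anything that depends on those. Redo any temperatures matched to a logger by time, using the corrected times.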